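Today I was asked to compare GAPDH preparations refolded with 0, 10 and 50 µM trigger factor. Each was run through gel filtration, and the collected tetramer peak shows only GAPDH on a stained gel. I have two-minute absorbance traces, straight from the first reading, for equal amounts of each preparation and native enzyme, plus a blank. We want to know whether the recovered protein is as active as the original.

I should use ordinary initial rates. They undercount refolding when chaperone enters the assay with nearly folded subunits and delays their assembly by rebinding them, which calls for long recordings and the steepest linear segment. Here the column has supplied assembled tetramers without detectable trigger factor, and the immediately straight traces agree with that. I will fit the opening slopes, subtract the blank, and express each as a percentage of the blank-corrected native rate. That gives the relative specific activity we want.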